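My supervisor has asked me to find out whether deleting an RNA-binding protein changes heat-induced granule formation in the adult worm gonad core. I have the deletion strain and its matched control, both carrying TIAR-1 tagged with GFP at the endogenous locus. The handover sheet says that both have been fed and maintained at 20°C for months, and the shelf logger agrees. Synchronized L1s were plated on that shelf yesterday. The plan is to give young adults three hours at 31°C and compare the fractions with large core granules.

The thing that would make me restart these cultures is warm rearing. Germline reporter lines are often grown at 24°C to limit silencing, and such animals seldom form large core granules even though their oocytes and heat-shock reporters respond. Mine have spent their whole lives at 20°C, so that concern does not apply. I will use yesterday's plates and follow the plan.

1. Tomorrow, about two days after plating, I will pick mid-L4 larvae from each strain, judging stage by anatomy in case the deletion slows development.
2. I will leave them on food at 20°C for another 18–20 hours.
3. I will divide each strain between seeded plates, then seal the treatment plates and put them in a 31°C water bath for three hours. The others will stay at 20°C. Staggered starts will prevent a queue at the microscope.
4. I will image each group as soon as it comes out, using identical settings, because the granules fade over roughly four hours of recovery.
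5. I will fix size cutoffs using pilot images of heated and unheated control worms. With genotypes hidden, I will then assign each core to the large, small or no-granule class. Perinuclear P granules will not count, and oocytes will get their own column.
6. I will divide animals with large core granules by animals scored in each group, and repeat the experiment on independent days.

For the control strain, I expect roughly nine in ten heated animals to be positive, against no more than about one in twenty unheated animals. If that holds and the deletion strain consistently differs, I can read the difference as an effect of genotype on granule formation. Whether it also changes protection from heat is a separate question, which would need a measurement such as embryo viability. I will book the bath and microscope for the day after tomorrow.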